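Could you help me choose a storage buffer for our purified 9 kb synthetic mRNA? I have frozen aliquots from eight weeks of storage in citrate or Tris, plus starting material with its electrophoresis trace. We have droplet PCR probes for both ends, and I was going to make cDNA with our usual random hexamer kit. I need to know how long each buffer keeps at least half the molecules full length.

Use one-step RT-ddPCR, which reverse transcribes inside the droplets. Hexamer priming in a tube separates the ends and could halve apparent integrity, failing a good buffer.

Calculate linked copies per droplet as ln[q₀/(q₅q₃)], using the fractions of droplets negative for both probes, the 5′ probe and the 3′ probe. Divide by total 3′ copies, −ln(q₃), and find when this share crosses 50%.

One-step can approach electrophoresis at this length, but either workflow can mimic fragmentation, and labs' results differ for unknown reasons. Check your starting material against its trace before assigning shelf lives.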